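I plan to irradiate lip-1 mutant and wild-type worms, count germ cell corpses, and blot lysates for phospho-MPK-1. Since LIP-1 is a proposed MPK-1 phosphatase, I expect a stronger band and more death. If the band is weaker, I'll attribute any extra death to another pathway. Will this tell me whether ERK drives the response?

The blot cannot decide that. Labs disagree over whether losing lip-1 raises or lowers germline signaling, so assume neither. Even with less bulk phospho-MPK-1, these mutants can show extra damage-induced death that weak mpk-1 suppresses.

Stain gonads and score each region. Cross lip-1 into mpk-1(ga111ts) and let-60(ga89ts), then count corpses beside the single mutants, with and without irradiation, at 20 °C and after 24 hours at 25 °C from mid-L4. If weak mpk-1 removes the excess corpses, call that death MPK-1-dependent, whichever way the band moves.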